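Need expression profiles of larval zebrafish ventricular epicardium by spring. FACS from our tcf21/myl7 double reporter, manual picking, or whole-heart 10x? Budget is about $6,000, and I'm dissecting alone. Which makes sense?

I'd use FACS followed by low-input bulk RNA-seq. You already have the reporters, and it buys proper replication within your budget.

Aim for four replicates of 500 to 1,000 live tcf21-positive singlets, sorted straight into lysis buffer for SMART-Seq. You may recover only a few cells per heart, so plan on 200 to 300 hearts per replicate until a pilot gives you a real figure. Allow roughly $3,000 to $4,000 for sorting, libraries and sequencing, subject to your core's prices.

Some ventricular epicardial cells show weak myl7:mCherry-CAAX signal at 4 dpf, so a myl7-negative gate can discard cells you want. Lines and stages may differ, so check single confocal sections and keep the dim double positives if they're epicardial.

The catch is that tcf21 doesn't distinguish ventricular epicardium from other labeled cells, particularly around the outflow tract, so you'll need to trim to ventricles before digesting. Working alone, keep sessions to about two hours with tissue on ice, and pool frozen lysates as needed.

- Manual picking is better if trimming limits you to a few dozen ventricles or the pilot sort loses most cells. Pools of 20 to 50 cells can work, though weakly expressed genes will be noisy.
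- Whole-heart 10x is better if you also need the other cardiac cell types. At roughly $2,000 to $3,000 per sample, you'd afford about two, with epicardium a small minority of each.

Run the pilot this month and take it through to cDNA, leaving time to switch to picking and six to eight weeks for sequencing. Check that sarcomeric transcripts are low relative to sorted myocytes, since real doublets can slip through.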